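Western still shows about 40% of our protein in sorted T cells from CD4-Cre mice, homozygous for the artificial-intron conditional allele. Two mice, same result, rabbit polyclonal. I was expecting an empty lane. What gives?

My best bet is that some of your sorted cells still carry an unrecombined allele. CD4-Cre is usually very efficient, but if T cells need your gene, rare escapers can expand to fill the periphery. Check with a PCR that distinguishes intact from recombined alleles, using DNA from the same sorted population, CD4 single-positive thymocytes and a Cre-negative littermate. Recombination shortens the product and favors its amplification, so use qPCR or ddPCR for a real percentage.

- If plenty of intact allele remains, you have escapers or contaminating cells. Better deletion in thymus than spleen suggests selection. Sort naive, TCR beta-positive cells from young mice and check purity, since a CD3 gate includes gamma delta cells, which CD4-Cre largely misses.
- If recombination is complete, suspect the polyclonal, which may recognize a paralog or unrelated protein of similar size. Blot a known null or CRISPR knockout lysate, and try a knockout-validated monoclonal against another epitope.
- If recombination is complete and the band is specific, the cells are probably splicing around the stop codons. Run RT-PCR between the exons flanking the targeted exon and sequence every product. In-frame exon skipping or a cryptic splice site can give nearly full-length protein, which may still function. The cassette's donor also survives Cre and can join the next native exon, dropping the stops and the rest of the host exon. This varies between alleles, so look for that junction in your sequences. The frame is preserved if the lost exon portion's length is divisible by three.

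Leftover protein is mainly a concern if you sorted thymocytes, because deletion occurs around the double-positive stage. In that case, blot peripheral T cells, which have had longer to lose it.

Split your next sort three ways for DNA, RNA and protein so that all the results describe the same cells. Load control lysate at 100%, 50%, 25% and 12.5% too, since a saturated control band can make a small residue look like 40%.

If escapers keep taking over, delete acutely with CD4-CreERT2. If the allele itself leaks, you will probably need another insertion site, where skipping shifts the frame, or a conventional floxed exon, and Cas9 RNP knockout in primary T cells can keep the project moving meanwhile.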